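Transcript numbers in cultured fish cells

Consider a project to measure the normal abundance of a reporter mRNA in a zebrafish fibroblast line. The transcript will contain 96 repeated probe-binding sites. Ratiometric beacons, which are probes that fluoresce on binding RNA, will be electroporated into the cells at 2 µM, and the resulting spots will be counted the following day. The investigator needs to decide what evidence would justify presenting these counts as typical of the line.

Two separate checks are needed. Beacons at 1.6–4.8 µM raise a 96-site reporter's expression at 24 hours in human HT1080 cells, though not in a similar hamster system. If fish cells respond likewise, even accurate counts would be abnormal. First, titrate the beacon and find the lowest dose where spot matching with fluorescence in situ hybridization (FISH) plateaus. FISH sees any extra RNA too, so also compare mRNA by quantitative RT-PCR against cells electroporated without probe, at readout and 24 hours. Use a dose that passes both, or else count by FISH in beacon-free cells.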